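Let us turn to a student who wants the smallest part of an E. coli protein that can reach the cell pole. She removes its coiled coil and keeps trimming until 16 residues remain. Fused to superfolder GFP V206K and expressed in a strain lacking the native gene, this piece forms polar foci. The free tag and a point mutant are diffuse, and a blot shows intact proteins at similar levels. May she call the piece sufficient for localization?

She should call it sufficient and go on to quantify her images. You would have reason to hesitate if the foci had been seen only with mCherry. That protein appears to associate weakly with itself in bacteria, so it may hold two feeble binders together and do the job of a deleted coiled coil. Diffuse controls would not expose that kind of help.

But look at what she cloned. Her GFP has lysine at position 206, which disrupts the surface through which GFP dimerizes. This is the very tag we would ask her to switch to if we doubted a result, and her fragment already localizes with it. Dimerizing versions would help explain a monomeric fusion that failed, and she has no failure to explain.

So she counts cells with foci, divides by all fluorescent cells, and does this for about 100 cells in each of three cultures. She reports that the piece localizes without an added dimerizer. Whether it associates with itself, and whether it retains the protein's function, are separate questions.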